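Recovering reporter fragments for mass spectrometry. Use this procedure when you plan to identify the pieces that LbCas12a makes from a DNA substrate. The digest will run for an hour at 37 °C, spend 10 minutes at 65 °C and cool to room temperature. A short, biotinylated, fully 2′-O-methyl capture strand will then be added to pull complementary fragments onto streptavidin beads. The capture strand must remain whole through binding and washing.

1. Confirm the order of additions, since this decides the chemistry you need. Active LbCas12a cuts short strands despite complete 2′-O-methyl or phosphorothioate modification. Strands that must endure it should be all locked nucleic acid and, because results are inconsistent between labs, checked next to plain DNA with and without target. Here the capture strand arrives after the heat step and never encounters active enzyme, so 2′-O-methyl is suitable.
2. Give the digest its full 10 minutes at 65 °C. This inactivates LbCas12a and fixes the set of fragments that you will analyze.
3. Let the tube cool before adding the capture strand. Short duplexes pair poorly while the mixture is hot.
4. Add the usual 2′-O-methyl strand in excess over the substrate and allow it to anneal. The excess favors recovery of scarce fragments.
5. Bind to the beads and wash with a volatile buffer, because nonvolatile salts interfere with mass spectrometry.
6. Elute the fragments and submit them. Keep the same 2′-O-methyl capture strand for future runs of this procedure.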